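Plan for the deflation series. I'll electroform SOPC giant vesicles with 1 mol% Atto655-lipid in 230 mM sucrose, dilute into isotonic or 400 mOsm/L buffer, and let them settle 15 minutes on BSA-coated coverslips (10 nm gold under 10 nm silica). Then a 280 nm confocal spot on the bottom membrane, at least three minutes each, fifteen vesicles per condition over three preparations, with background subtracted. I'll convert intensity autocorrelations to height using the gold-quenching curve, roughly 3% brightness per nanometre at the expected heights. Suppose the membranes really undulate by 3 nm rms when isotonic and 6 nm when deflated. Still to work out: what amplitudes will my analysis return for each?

The autocorrelation amplitude gives the relative intensity variance, and I get rms height by dividing its square root by 0.03 per nm. A 3 nm undulation changes brightness by 9% rms, giving an amplitude of 0.0081. A 6 nm undulation changes it by 18%, giving 0.032.

Labelled lipids also diffuse in and out of the spot, and the analysis would count those fluctuations as height. Their contribution is about 1/N, where N is the number of dyes in the focus, so I need to estimate N.

A spot 280 nm across covers roughly 60,000 nm². At about 0.65 nm² per lipid, with two leaflets, it holds roughly 190,000 lipids. At 1 mol%, that is about 1,900 dyes, so diffusion adds about 0.0005 to the correlation amplitude. On its own, this would look like roughly 0.8 nm rms of motion.

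Independent fluctuations add as variances. The isotonic value becomes √(9 + 0.6), or about 3.1 nm, and the deflated value becomes √(36 + 0.6), or about 6.05 nm. Those are errors of roughly 3% and 1%, probably smaller than the spread among vesicles. Even with only half the dyes fluorescent, I would get about 3.2 and 6.1 nm. Diffusion would dominate at the sparse labelling used for ordinary FCS, but at this density it is too small to matter.

Shot noise is uncorrelated between time bins, so it drops out when I read the amplitude from short, nonzero lags. Three minutes should cover many relaxation times for these subsecond undulations, and treating the quenching curve as locally linear is reasonable over a few nanometres.

The analysis should return about 3 nm rms for isotonic vesicles and about 6 nm for deflated ones, preserving the twofold difference in amplitude.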